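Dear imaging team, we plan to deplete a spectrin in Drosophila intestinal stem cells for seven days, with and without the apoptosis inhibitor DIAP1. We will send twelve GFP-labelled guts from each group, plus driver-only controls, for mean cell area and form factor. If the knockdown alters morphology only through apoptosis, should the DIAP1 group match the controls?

Dear colleagues, your groups may differ in something besides injury that moves these measurements. A score cannot tell its inputs apart, so an incidental difference gets reported as the one you were seeking. In vision tests, one rule for sorting flashed images can beat another, probably because it groups the barely visible images together, so that seeing nothing hints at the answer.

Your extra input is size. For unknown reasons, DIAP1 alone can enlarge these stem cells, and larger cells are more convoluted in every genotype, which lowers form factor. Your protected cells may therefore remain large and irregular even if apoptosis explains the whole knockdown effect, and you would reject a correct hypothesis.

Please add age-matched guts expressing only DIAP1, and confirm that it reduces stem cell loss under knockdown. We will count only enlargement beyond the DIAP1 baseline as persistent. For shape, we will select an area range common to the genotypes and compare gut medians, testing the combination against DIAP1 alone for persistence and against knockdown alone for rescue.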